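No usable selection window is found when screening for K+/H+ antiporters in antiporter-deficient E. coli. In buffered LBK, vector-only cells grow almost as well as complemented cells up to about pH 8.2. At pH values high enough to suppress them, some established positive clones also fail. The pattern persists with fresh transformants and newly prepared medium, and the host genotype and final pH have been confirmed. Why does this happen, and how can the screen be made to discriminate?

The likely problem is LBK's roughly 87 mM KCl, which helps the host tolerate alkali, possibly through its remaining transporters. Beyond about pH 8.2, general alkaline stress and sensitivity to contaminating sodium limit growth, and a real K+/H+ antiporter may relieve neither. Omit the KCl and stay at pH 8.0, where the broth's own potassium can support rescue without protecting the host.

1. Use 1% tryptone, 0.5% yeast extract and 100 mM HEPES-Tris, with no KOH, NaOH or sodium salts. Include vector, a sodium-only antiporter to exclude rescue by trace sodium, and several positives, including a weak one. All should grow at pH 7.0.
2. Preculture without KCl at pH 7.0 and inoculate washed cells at OD600 0.01 to 0.02. Score at 24 hours, but follow growth for 48, because endpoints hide differences in lag and rate.
3. Trace cations vary between batches, so if the controls don't separate, try small steps from pH 7.5 to 8.5, then defined medium. Retest negatives with 87 mM KCl, which low-affinity transporters may need.
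4. At the best condition, titrate expression, since excess membrane protein can cancel the benefit.
5. Validate on plates at screening density by recovering a positive mixed 1:1,000 with vector cells.

Tolerance of high KCl is a fallback, though its window can be narrow. Titrate up to about 1 M, setting the pH after adding salt, with an iso-osmotic sorbitol control to distinguish potassium toxicity from osmotic stress.

If you get only a growth rate advantage, use two or three rounds of liquid enrichment, retransforming between rounds to remove host suppressors. Some active antiporters never complement well, so assay strong candidates directly in everted vesicles by acridine orange dequenching.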